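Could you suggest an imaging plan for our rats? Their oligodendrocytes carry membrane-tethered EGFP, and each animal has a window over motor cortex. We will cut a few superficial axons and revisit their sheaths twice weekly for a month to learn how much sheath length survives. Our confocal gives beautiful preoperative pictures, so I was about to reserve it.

Reserve a two-photon microscope instead, and use 920 nm at every visit, including baseline. A sheath without its axon can become bright pieces linked by faint membrane. Confocal can miss those links, so subtracting the apparent gaps probably overstates loss, however good your preoperative pictures look. Adjust detection on already affected sheaths, trace pieces and links together, and report 100 × current length / baseline length. Evidence for this bias is only qualitative, so check it in your rats by imaging affected and healthy sheaths both ways in one session.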